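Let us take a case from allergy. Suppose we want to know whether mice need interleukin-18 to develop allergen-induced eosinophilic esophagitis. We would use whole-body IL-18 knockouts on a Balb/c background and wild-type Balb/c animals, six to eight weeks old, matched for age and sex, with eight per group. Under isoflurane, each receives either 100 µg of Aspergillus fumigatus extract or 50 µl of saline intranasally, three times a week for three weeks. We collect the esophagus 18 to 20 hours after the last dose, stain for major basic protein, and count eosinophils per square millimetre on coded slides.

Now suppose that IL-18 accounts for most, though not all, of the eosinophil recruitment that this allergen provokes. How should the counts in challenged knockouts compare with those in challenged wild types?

It helps to follow the eosinophils from marrow to slide. They are produced largely under IL-5, enter the blood, and move into the esophagus in response to eotaxins induced by the allergen. Both genotypes receive the same inhaled and swallowed extract under the same anaesthetic, so delivery should not separate them.

Lifelong IL-18 deletion could alter that supply or allow other pathways to compensate. IL-18 also promotes interferon-gamma, so its absence might favour type 2 responses. To erase your effect, though, compensation would have to replace most of the recruitment that IL-18 normally provides. These knockouts develop broadly normally and still make eosinophils, and nothing here suggests compensation on that scale. The saline knockouts will reveal any substantial shift in the esophageal baseline. The deletion does leave open whether IL-18 acts during sensitisation, eosinophil maturation or tissue entry, but that does not prevent you from asking whether it is needed.

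Once recruited, eosinophils can remain intact, die or degranulate. They generally persist in tissue for days, so collection at 18 to 20 hours should capture the accumulated infiltrate. Degranulation can leave major basic protein outside cells, and swelling can enlarge the area you divide by. Either might trim the wild-type density, but they would have to lower it severalfold to hide the difference, which is unlikely when you count nucleated, stained cells in the same tissue layers.

You should therefore see markedly fewer eosinophils per square millimetre in challenged knockouts than in challenged wild types, with the knockouts still somewhat above their own saline controls. As a rough illustration, if saline gives 2 and challenged wild types give 42, a 75% contribution from IL-18 would leave about 12. Compare the allergen-induced increase between genotypes, bearing in mind that the small residual increase may not reach significance with eight mice.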